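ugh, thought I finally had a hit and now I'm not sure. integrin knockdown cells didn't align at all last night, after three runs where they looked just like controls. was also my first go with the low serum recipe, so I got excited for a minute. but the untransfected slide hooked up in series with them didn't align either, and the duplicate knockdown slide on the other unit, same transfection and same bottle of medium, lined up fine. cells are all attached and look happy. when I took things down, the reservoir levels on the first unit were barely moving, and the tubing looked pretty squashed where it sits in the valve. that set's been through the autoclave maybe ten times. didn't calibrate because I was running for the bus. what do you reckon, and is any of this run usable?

Sorry, this looks like a flow failure from worn tubing. Both slides on that unit failed, including the untransfected one, and the reservoirs were barely moving, so they probably saw very little shear. The duplicate aligning argues against both the knockdown and the medium as causes.

Exclude the first unit's slides from the alignment analysis, and don't count them as static controls, since their flow is unknown. You can still use them to check knockdown if you saved them. The duplicate is usable as a qualitative low serum observation, flagged as uncalibrated and lacking a matched control. It agrees with your three earlier runs.

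For the next run:

1. Replace the squashed set and seat the new tubing fully in the valve.
2. Measure the flow with slides connected and watch several switching cycles. If it's still slow, check for kinks, air leaks or a wet air filter, then try that set on the good unit to isolate the valve.
3. Repeat low serum once with control and knockdown in series.
4. Tally autoclave cycles per set, and shift the pinched section between runs.

If they align again and the protein is well depleted, this integrin is probably dispensable for overnight alignment under these conditions. A look at four to six hours would catch a delay before you move on.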